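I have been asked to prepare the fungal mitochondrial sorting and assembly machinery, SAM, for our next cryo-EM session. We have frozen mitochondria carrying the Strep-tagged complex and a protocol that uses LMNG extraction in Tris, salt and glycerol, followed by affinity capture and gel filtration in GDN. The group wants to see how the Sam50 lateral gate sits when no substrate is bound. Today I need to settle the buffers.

In these buffers, SAM can pair upside down through exposed barrel strands, so an open gate might reflect pairing. Discarding dimers later wastes protein. I will therefore include 200 mM arginine in the solubilization, wash and elution buffers, recheck their pH, and leave it out for gel filtration. I expect more single complexes, though some dimers will remain. Blue-native PAGE of concentrated samples prepared with and without arginine will show the gain. If I need another additive, I will screen for thermal stability and aggregation, then test hits from extraction onward using the same gel.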